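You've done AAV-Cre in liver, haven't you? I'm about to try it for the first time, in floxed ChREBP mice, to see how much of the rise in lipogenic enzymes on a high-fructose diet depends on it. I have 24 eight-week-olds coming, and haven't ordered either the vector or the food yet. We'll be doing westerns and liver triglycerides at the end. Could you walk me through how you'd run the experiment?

I haven't done bench work myself, but I'd delete first and start fructose afterwards, since enzymes induced beforehand could linger and understate dependence on ChREBP. Order AAV8-TBG-Cre, AAV8-TBG-null, 60% fructose diet and a matched, sucrose-free starch diet, giving four sex-matched groups of six.

After a week's acclimatisation, inject 1.5 × 10^11 genome copies per mouse by tail vein (retro-orbital is easier if you're new to it). Keep everyone on starch diet for two weeks, then switch half to fructose for two to four weeks. Weigh daily at first, since knockouts may tolerate fructose poorly.

Collect at the same morning hour without overnight fasting, which suppresses lipogenic enzymes. Weigh and snap-freeze livers, and save plasma for ALT, since glycogen overload can cause injury.

Blot ChREBP, FASN, ACC and SCD1 against total protein. The diet-by-vector interaction for enzymes and triglycerides tests how much of the rise needs ChREBP.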